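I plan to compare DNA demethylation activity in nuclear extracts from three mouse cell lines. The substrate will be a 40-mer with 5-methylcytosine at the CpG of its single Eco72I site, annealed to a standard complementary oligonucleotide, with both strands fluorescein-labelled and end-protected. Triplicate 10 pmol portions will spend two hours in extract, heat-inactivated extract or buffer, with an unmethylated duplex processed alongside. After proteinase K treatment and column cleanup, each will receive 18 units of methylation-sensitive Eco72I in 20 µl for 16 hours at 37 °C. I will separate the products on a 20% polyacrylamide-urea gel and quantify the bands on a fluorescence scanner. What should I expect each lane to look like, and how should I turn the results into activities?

I would like the unmethylated duplex to give two short fragments per strand, the buffer and heat-inactivated lanes to stay at 40 nucleotides, and active extract to shift some signal into fragments. But my complementary oligonucleotide is unmethylated, so the substrate is only hemimethylated. An enzyme blocked by methylation on both strands need not be blocked by a single methyl group, and 18 units for 16 hours gives slow cleavage time to accumulate.

I am not sure how well Eco72I tolerates this site, but there is a real risk that every lane, including buffer, will be largely cut. Even nicking of just the unmethylated strand would put about half the fluorescence into fragments, because both strands are labelled and the gel is denaturing. Subtracting background could not rescue a control that was already fully cleaved.

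Extract nucleases worry me less, since the ends are protected and random cutting should give smears. Proteinase K and the column should remove proteins that might shield the site, and the unmethylated duplex will reveal failed digestion.

I will order the complement with 5-methylcytosine at its CpG too and, before spending extract, confirm that this duplex survives my digest while the unmethylated one is cut completely. The lanes should then follow the intended pattern, although active extracts may give only faint products. For each lane I will divide fragment signal by fragment plus full-length signal, subtract the matching heat-inactivated fraction, and divide by the difference between the unmethylated and heat-inactivated fractions. Multiplying by 10 pmol and dividing by two hours and the protein mass gives pmol per hour per milligram, averaged over triplicates and meaningful as a rate while conversion is low. I will report this as apparent activity, since sites demethylated on only one strand may be undercounted.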